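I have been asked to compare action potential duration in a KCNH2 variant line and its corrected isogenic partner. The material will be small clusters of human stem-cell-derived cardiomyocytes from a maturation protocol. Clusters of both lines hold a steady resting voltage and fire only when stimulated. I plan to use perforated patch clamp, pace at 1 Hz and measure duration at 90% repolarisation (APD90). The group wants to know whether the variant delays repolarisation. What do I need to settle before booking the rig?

My first thought is whether paced recordings will be enough. In immature clusters that beat by themselves, a duration difference between isogenic lines can show in spontaneous beats and be undetectable under pacing. That is known for KCNH2 N996I, with K897T on the same versus the opposite allele, in one genetic background. With beating clusters, I would therefore analyse their own rhythm before switching on the stimulator.

These clusters, though, are silent until stimulated. They have no spontaneous beats for me to analyse, so pacing is the right way to get the measurement. It also puts both lines at the same rate, which matters because slower beating usually lengthens the action potential.

That leaves an ordinary protocol to write down.

1. I will name APD90 at 1 Hz as the primary endpoint before collecting data. With one endpoint, I have no second test to correct for.
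2. I will establish perforated patch access, wait for a stable baseline and note the resting voltage, keeping temperature and bath solution the same for both lines.
3. I will find each cluster's threshold with 3 ms pulses, then stimulate at 1.2–1.3 times that value until APD90 settles.
4. I will average at least ten consecutive beats per cluster, measuring APD90, upstroke velocity and the voltage just before the upstroke.
5. I will log how many clusters of each line follow every stimulus, out of all those attempted.

I see no reason to go faster for this question. From about 2 Hz, slower-repolarising clusters can stop following, and losing them would bias the sample towards short action potentials.

I will book the rig for the 1 Hz protocol as planned and report the paced difference between lines, its confidence interval and the fraction captured.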